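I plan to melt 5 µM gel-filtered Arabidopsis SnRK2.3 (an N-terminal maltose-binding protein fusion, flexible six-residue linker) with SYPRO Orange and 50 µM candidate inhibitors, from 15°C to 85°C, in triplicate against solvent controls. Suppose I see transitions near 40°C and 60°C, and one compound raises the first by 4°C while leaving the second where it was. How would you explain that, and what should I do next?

I have two folded domains joined by a flexible linker, so I would expect them to melt more or less independently. Maltose-binding protein usually melts in the region of 55 to 65°C, and 40°C is reasonable for a kinase domain. Could I have the assignment wrong, with the first transition coming from aggregates or poorly folded material? Gel filtration makes a large aggregate fraction unlikely, and two transitions at these temperatures are just what the intact fusion should give.

Next I ask whether the compound could be affecting the dye or the solution. Solvent is already controlled, and a general effect on protein stability would probably move both transitions. Compound fluorescence or quenching would mostly change the baseline or amplitude, and would have to distort the curve considerably to move one midpoint by 4°C. With clean raw curves and an unmoved second transition in the same well, I consider that unlikely.

My explanation is that the compound binds and stabilises the folded SnRK2.3 domain, while the maltose-binding protein melts unchanged as an internal reference. A 4°C shift is a credible hit, although it does not by itself give an affinity or demonstrate inhibition.

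I would next titrate the compound from roughly 1 to 100 µM, looking for a growing shift in the first transition, and include compound plus dye without protein. Adding maltose should raise only the upper transition, which cheaply confirms the assignment. Then I would measure an IC50 in a kinase activity assay and vary ATP to see whether inhibition is competitive.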